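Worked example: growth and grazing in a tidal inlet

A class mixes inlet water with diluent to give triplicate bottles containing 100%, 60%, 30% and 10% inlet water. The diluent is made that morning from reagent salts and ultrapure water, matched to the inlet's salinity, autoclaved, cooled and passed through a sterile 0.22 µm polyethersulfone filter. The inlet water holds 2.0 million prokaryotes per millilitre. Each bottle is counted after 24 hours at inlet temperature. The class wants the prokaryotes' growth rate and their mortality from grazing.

Begin by asking whether the diluent brings cells of its own. When it is made by filtering natural coastal seawater, it commonly carries about a tenth of the original prokaryotes, or roughly 9-15% with polyethersulfone. These are small cells with a different taxonomic makeup, and they must be included in the starting abundance. Here the diluent was made from salts and ultrapure water and then sterilised. It never held a marine community that could pass the filter, so the ordinary calculation applies.

First, calculate each starting abundance as N₀ = D × N, where D is the inlet water fraction and N is the inlet count. The four treatments start at 2.0, 1.2, 0.6 and 0.2 million cells per millilitre.

Second, calculate each bottle's net growth as k = ln(Nₜ/N₀)/t, where Nₜ is its final count and t is one day. A bottle that doubles, for example, has a net growth rate of 0.69 per day.

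Third, plot k against D, keeping the replicate bottles as separate points. D represents relative grazer abundance, because all the grazers arrived with the inlet water.

Fourth, fit the line k = µ − gD. The intercept, µ, estimates growth without grazers, and g, the negative of the slope, estimates grazing mortality in undiluted water. Report both per day, with confidence intervals.

Fifth, inspect the residuals. The model assumes that growth is the same in all bottles and that grazing is proportional to D. Artificial seawater also dilutes natural dissolved food, so state the assumption of equal growth, and investigate any clear curvature before interpreting the fit.

No allowance for filter passage belongs in these steps. Adding one would credit the bottles with cells they never received and would bias both rates downward.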